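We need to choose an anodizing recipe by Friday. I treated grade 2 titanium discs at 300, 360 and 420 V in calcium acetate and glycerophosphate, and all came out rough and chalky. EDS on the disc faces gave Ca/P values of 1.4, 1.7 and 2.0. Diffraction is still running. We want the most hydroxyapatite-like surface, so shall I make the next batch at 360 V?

Most people would pick the 1.7, but rough coatings can read up to about 0.5 higher face-on than in section. That gap varies, so 420 V could win.

Cut discs from all three recipes, mount them in conductive resin, and polish the cross-sections. Run at least three EDS line scans across each coating at 12 kV. Over the outermost 2 µm, excluding resin, voids and inner oxide, divide mean calcium by mean phosphorus in atomic percent. Choose the recipe nearest 1.67. Evidence for this approach is limited, so confirm your choice against the diffraction.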